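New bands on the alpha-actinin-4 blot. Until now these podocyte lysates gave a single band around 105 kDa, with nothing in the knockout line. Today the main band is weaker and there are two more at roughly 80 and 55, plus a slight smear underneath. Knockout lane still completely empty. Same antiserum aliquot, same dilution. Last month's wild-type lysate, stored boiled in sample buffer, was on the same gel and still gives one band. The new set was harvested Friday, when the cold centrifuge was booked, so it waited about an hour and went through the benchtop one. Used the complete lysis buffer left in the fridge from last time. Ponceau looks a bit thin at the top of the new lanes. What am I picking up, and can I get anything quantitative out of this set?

Those are almost certainly proteolytic fragments of actinin-4. The empty knockout lane shows they're specific, and the intact old lysate clears the antiserum and blotting. The wait, warm spin and aged inhibitors probably all contributed.

I wouldn't quantify this set, even by summing bands, since fragments transfer and bind antibody differently. The Ponceau suggests other large proteins suffered too, undermining normalisation. It only supports present versus absent.

Harvest again on ice, adding inhibitor cocktail, 1 mM PMSF and 2 to 5 mM EDTA (against calpains) just before use. Spin at 4 °C for 10 minutes and boil in sample buffer promptly. Run last month's lysate alongside.

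If the centrifuge is booked, snap-freeze the washed cells, or lyse directly in hot SDS sample buffer, which is also your fallback if fragments persist.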